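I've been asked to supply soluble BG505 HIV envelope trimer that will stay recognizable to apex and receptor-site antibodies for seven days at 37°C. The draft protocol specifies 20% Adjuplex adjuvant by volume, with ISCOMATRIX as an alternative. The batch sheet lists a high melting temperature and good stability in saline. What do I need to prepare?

I can't rely on that sheet. Warm Adjuplex wipes out detectable binding at both BG505 sites within three days, and ISCOMATRIX leaves roughly half after seven. Cross-linked BG505 survives the week in either.

I'll expose 0.5 mg/mL trimer to 5 mM glutaraldehyde for five minutes at room temperature, quench with 50 mM glycine at pH 7.5, remove open forms with an F105 antibody column, and run size exclusion. Because some binding may suffer, I'll follow treated and untreated mixtures through a warm week with antibodies and native gels, then supply whichever keeps both sites and the band.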